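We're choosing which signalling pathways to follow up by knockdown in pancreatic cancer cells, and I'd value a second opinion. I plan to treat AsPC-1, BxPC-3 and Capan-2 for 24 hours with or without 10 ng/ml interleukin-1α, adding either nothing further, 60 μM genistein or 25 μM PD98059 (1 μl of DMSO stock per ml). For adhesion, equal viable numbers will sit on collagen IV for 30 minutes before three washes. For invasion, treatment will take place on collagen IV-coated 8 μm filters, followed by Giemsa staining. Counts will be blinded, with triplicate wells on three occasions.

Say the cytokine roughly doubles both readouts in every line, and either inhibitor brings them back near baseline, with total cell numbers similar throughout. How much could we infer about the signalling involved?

Your counts report cells that grip well enough to survive washing or move through a filter, so anything that impairs attachment or movement could mimic blocked IL-1α signalling. Equal viable input and similar totals make cell loss an unlikely explanation for a halving. Your inhibitor-only wells test the subtler possibility: if a drug acts independently of the cytokine, it should lower baseline too, with IL-1α still roughly doubling that lower value.

The untreated wells lack DMSO, but 0.1% would have to erase the whole response in three lines and two assays. That is very unlikely, although matching the solvent is easy.

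Selectivity sets the real limit. Genistein at 60 μM affects many tyrosine kinases and other targets, including topoisomerase II, so it could give this result without any particular kinase, such as FAK or Src, being involved. PD98059 at 25 μM is much narrower, and blocked MEK activation is the likeliest explanation for its effect, though it can also affect MEK5 and the aryl hydrocarbon receptor.

Provided the inhibitors alone leave baseline largely intact, you could reasonably infer that the cytokine's effect probably needs MEK–ERK activity, with weaker support for an unidentified tyrosine kinase. That is enough to prioritise MEK1/2 or ERK1/2 knockdown, but it doesn't place the two drugs' targets in one pathway or show that IL-1α activates ERK, since basal activity could simply be permissive. A phospho-ERK blot would address that, and I would choose tyrosine kinase targets by what the cytokine actually causes to be phosphorylated.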